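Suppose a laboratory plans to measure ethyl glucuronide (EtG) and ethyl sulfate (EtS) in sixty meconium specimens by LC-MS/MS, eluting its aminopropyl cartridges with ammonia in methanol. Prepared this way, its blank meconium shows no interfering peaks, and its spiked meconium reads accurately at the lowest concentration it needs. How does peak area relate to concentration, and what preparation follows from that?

Most analysts would first try ammonia in methanol, which recovers nearly everything from standards. Assuming signals add, peak area equals response factor times concentration, plus interference. With meconium, that eluent ordinarily makes the last term large, which calls for staged elution: ammonia in acetonitrile for EtS, a wash with 1% formic acid in methanol, then 3% for EtG.

Here, however, the meconium blanks show that the interference term is negligible, and the spikes confirm accuracy at the lowest required level. Area therefore tracks concentration. Run the sixty specimens with ammonia in methanol.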